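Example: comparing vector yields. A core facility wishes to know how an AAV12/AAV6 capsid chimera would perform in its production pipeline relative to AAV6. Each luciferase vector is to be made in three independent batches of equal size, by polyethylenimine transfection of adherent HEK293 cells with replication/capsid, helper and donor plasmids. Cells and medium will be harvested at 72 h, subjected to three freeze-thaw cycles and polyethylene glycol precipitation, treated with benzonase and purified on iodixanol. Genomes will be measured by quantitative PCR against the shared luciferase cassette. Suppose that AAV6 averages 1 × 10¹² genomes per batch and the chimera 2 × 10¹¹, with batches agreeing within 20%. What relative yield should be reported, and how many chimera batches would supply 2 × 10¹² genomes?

Let's start with what the qPCR sees, which is luciferase DNA that survives benzonase and travels with the vector through iodixanol. The target is identical in both preparations, so amplification bias cancels. Could leftover donor plasmid be supplying the chimera's signal? If the chimera packaged nothing, we would expect only a trace after nuclease treatment and the gradient, well below 2 × 10¹¹ copies. Carryover at that level, repeated within 20% across three batches, is unlikely.

Next we can ask whether the transfection conditions, plasmid ratio or 72 h harvest suit AAV6 better. They might, and the chimera could also precipitate or band somewhat differently. But we collect both cells and medium, so a difference in release is largely covered, and polyethylenimine delivers plasmids regardless of which capsid they encode. More importantly, the facility is asking how the chimera performs in this pipeline. Any mismatch with the protocol is part of that answer, and would matter only if we claimed an intrinsic assembly defect or a best achievable yield. The fivefold gap is also far larger than the batch scatter.

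So we divide 2 × 10¹¹ by 1 × 10¹² and report a purified genome yield of 20% of AAV6, or fivefold lower, under the standard production conditions. Supplying 2 × 10¹² genomes takes ten chimera batches on average, against two for AAV6. If that amount is a firm minimum, we would schedule eleven or twelve, and thirteen would cover every batch running 20% low.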